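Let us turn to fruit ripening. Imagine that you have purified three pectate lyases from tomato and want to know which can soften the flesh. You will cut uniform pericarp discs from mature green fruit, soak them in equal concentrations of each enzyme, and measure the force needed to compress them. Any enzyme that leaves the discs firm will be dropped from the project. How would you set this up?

Find each enzyme's pH optimum before you choose its soaking solution. You will be tempted to use phosphate-buffered saline, or PBS, throughout, because that looks fair. But a nematode pectate lyase that macerates *Nicotiana benthamiana* leaves within hours at pH 3.8 barely yellows them in a week in PBS. The likely reason is distance from its optimum, though phosphate might also tie up the calcium it needs. Phosphate-free buffer near the optimum addresses either cause. We cannot assume that tomato enzymes and fruit behave this way, but you should check before dropping one.

Prepare 50 mM buffers: acetate at pH 3.8, 4.5 and 5.8, Tris at 6.8 and 7.4, and glycine at 8.8, 9.0 and 10.0. Include 0.2% polygalacturonic acid and 0.1 mM calcium chloride. Add 10 µL of enzyme, at 0.1 to 1 mg/mL, to 190 µL of each. Incubate for 30 minutes at 45 °C, or cooler if your proteins cannot tolerate that. Stop with 300 µL of 0.03 M phosphoric acid, and read at 235 nm against matching enzyme-free blanks.

Next, dialyze each enzyme into phosphate-free buffer near its peak. The leaf dose of 0.3 to 0.5 mg/mL is a starting point for discs. Soak neighbouring discs in that buffer alone, and compare firmness at several times. This control shows softening by the buffer itself, although it cannot tell you whether the buffer makes walls easier to digest. Report each result with its buffer.

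If you want a common solution, pick one without phosphate and test the enzymes with the lowest and highest optima. Use equal, nonsaturating amounts in the common and optimal buffers, match salt and calcium, and include each buffer alone. Adopt the common buffer if each enzyme gives clear, similar softening in both. Otherwise, run your three tomato enzymes in their own buffers, and decide which to drop from those discs.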